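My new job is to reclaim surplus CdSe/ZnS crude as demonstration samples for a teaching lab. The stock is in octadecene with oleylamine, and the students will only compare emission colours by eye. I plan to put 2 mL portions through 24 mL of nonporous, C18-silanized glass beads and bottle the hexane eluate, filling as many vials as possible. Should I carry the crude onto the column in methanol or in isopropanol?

People usually fret that alcohols will shave the quantum yield, but a modest drop won't matter for judging colours by eye.

I'm more interested in the fact that nothing will be spun down or finely filtered. Retention depends on affinity for a surface. In that setting, crashing a material out may achieve very little, while keeping it in a liquid that spreads over the surface can hold it firmly.

My spreading liquid is the octadecene, so I need to preserve it through loading. Ethanol is known to reduce the oil on the beads and give flocs that don't stick unaided. Isopropanol also dissolves the oil, so it probably behaves similarly. I would then be turning usable stock into cadmium waste and filling fewer vials.

I'll choose methanol, precisely because the crude won't mix with it. A quick shake with beads under UV should show the fluorescence coating the glass. Then I'll condition and load with methanol, staying at or below 10 mL/min. For the washes I need VE, the volume that carries out 99.5% of a dye pulse. About 2 VE of methanol comes first. Only after that will I give the film about 0.5 VE of ethanol to pull out more impurities, watching for escaping colour, and elute with hexane.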